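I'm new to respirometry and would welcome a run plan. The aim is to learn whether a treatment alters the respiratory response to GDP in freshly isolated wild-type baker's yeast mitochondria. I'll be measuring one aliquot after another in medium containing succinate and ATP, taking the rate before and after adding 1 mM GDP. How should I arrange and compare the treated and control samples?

Keep each preparation's first trace out of the comparison. Expect GDP to about double respiration in that run, then raise it by only a quarter or so in subsequent ones. Counted as a control, the first run can make a harmless treatment seem to inhibit. A balanced order cannot fix this within a preparation, which has just one first slot.

Begin with GDP and no treatment, in a clean chamber with no inhibitor residue, and present that result separately. Note how long after isolation each run starts. Then repeat the assay with vehicle at roughly 20-minute intervals until two successive responses match. A further decline means you need another vehicle run.

Once the response is level, as it can remain for hours, take turns between treatment and vehicle. Close with vehicle to verify that it stayed level.

This behavior is established for glycerol-grown BY4741. With another strain, first run three identical traces from a fresh preparation, and pool normally if all three match. Otherwise, base your answer on treated and vehicle runs from the confirmed plateau.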